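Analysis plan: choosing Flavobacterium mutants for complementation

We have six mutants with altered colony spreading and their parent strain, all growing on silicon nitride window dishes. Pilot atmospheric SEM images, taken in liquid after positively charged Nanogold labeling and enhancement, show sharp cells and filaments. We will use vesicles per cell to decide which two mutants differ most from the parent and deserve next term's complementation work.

Selection will rest on counterstained dishes. Gold alone leaves vesicles indistinct, probably because they collect too little metal, so ranking the pilot images could discard a real overproducer.

Fixed, gold-enhanced samples will be washed in 0.15 M cacodylate with 2 mM calcium chloride, pH 7.4. Modified NCMIR staining will follow in a fume hood, with water washes after each treatment:

1. Apply 2% osmium tetroxide with 1.5% potassium ferricyanide in that buffer for 20 minutes.
2. Apply filtered 1% thiocarbohydrazide for 20 minutes.
3. Apply 2% aqueous osmium tetroxide for 30 minutes.
4. Apply 2% uranyl acetate overnight at 4 °C.
5. Apply 0.4% lead citrate for 2 minutes.

We will image at 30 kV under 10 mg/mL glucose and tabulate vesicles per cell and per 100 µm². Because detection efficiency is unknown, ranking will begin only once purified vesicles prove visible and distinguishable from precipitates in stained medium. These counts cover material retained near the film, so any claim about total release will require a supernatant measurement.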